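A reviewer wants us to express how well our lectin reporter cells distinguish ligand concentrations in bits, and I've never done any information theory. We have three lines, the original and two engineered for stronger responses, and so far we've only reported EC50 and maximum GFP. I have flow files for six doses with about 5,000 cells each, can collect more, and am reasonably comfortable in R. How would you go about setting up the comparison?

I would calculate each line's channel capacity, which is the mutual information between dose and single-cell GFP, maximised over how often each dose is used. One bit corresponds to two perfectly distinguishable levels, and six doses cap you at 2.58 bits. Around one bit or less is common, and a brighter line with a lower EC50 can transmit fewer bits if its baseline and noise also rise.

Use the R package SLEMI. Gate live singlets identically, export with flowCore, and apply the same arcsinh transformation throughout. Make one data frame per line and experiment, with a row per cell and columns for dose and GFP, then run capacity_logreg_main. Your 5,000 cells per dose are enough.

Check for bias by shuffling dose labels, which should give nearly zero bits, and by halving the cell number, which should change little. If the histograms are bimodal or differ mainly in width, cross-check using binned GFP and the Blahut-Arimoto algorithm.

Put further effort into three independent experiments with all lines run together. Cover zero through saturation for each line, using ten or so doses if your six miss anyone's rising portion, since that underestimates capacity. Analyse days separately, because pooling adds noise.

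Plot capacity per experiment beside EC50, untreated GFP and maximum GFP, compare lines paired by day, and state that the bits describe single cells at one time point. If a line with extra adaptor is bright untreated, it may be recognising the culture's own glycans. Check whether 48 hours with a competing sugar lowers that baseline more than a nonbinding sugar does.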